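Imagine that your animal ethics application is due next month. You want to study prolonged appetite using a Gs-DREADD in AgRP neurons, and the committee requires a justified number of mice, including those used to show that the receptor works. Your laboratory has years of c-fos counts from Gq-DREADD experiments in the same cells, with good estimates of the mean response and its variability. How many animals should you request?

Most people would put the old c-fos effect into a power calculator, but that sizes the experiment for a response that may never occur. In AgRP neurons, Gq induces c-fos with little change in phosphorylated CREB, or pCREB. Gs can do the reverse while driving feeding for days. Yes, CREB regulates Fos, but phosphorylating it does not guarantee induction. Your borrowed effect could be too large by tens of percentage points, and you might abandon a working receptor.

So first, make pCREB your primary outcome. Each mouse contributes one number, the percentage of its reporter-labelled cells that are pCREB-positive.

Second, fix the conditions. Use freely fed animals early in the light phase, because fasting itself raises pCREB. Give CNO at 1 mg/kg intraperitoneally and perfuse two hours later. Immunostain the receptor's tag, since native fluorescence may be invisible.

Third, budget for controls. You need receptor-expressing mice given saline, reporter-only mice given CNO, and a group fasted for 20 hours to show that the pCREB stain works. Add a Gq group to make absent c-fos interpretable.

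Fourth, request a pilot to estimate the pCREB difference, Δ, and the standard deviation between mice, σ. For 80% power at two-sided α = 0.05, you need about 16(σ/Δ)² + 1 per group. If σ were half of Δ, that would be five mice. If they were equal, it would be seventeen.

Fifth, keep c-fos secondary and never exclude a mouse for lacking it. Calling it unchanged requires a confidence interval inside a margin chosen beforehand.

Finally, allow animals for independent checks. Expect Agrp mRNA to rise two- to threefold at two hours, and follow feeding for 72 hours after 1 μg of intracerebroventricular CNO.

The evidence here is thin, and other times or expression levels might produce c-fos, so put both stains in your pilot.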